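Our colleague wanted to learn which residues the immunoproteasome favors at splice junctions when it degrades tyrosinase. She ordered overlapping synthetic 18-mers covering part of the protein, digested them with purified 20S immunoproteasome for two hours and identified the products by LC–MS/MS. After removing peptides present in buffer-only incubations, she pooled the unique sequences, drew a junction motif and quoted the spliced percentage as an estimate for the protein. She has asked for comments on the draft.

Products that keep an original substrate end are spliced about half the time, roughly four times as often as internal products. Each 18-mer introduces ends that tyrosinase lacks, so the draft probably overstates the protein's spliced share, and its motif may reflect where the peptides were chosen to stop.

She should separate every product containing a substrate's first or last residue, checking both splice partners and flagging ambiguous origins. She should report the spliced fraction of each class, then base the motif and protein estimate on internal products alone. That may remove two thirds or more of her spliced identifications, which is a reason to order longer substrates.

Her buffer controls also leave a gap. A chain missing a residue can be cleaved into an apparent splice only when enzyme is present. She should examine undigested material for such precursors, reject matching junctions and reproduce her main examples from a separate synthesis.

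These rough proportions are not established for immunoproteasomes. Adding longer peptides will show whether her internal fraction stays steady as the overall share falls.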